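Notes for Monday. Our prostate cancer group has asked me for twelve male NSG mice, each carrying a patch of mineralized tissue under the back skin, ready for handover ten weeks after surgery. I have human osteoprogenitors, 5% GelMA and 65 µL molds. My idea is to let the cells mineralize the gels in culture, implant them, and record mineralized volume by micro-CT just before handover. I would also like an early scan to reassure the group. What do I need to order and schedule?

The order needs BMP-2 and fibrin glue on it. It is tempting to think that a well-mineralized gel will keep building once it is in the animal, but under mouse skin these gels lose their mineral and form no bone without added BMP-2. I would expect a signal for about three weeks and none after about five. That timing is rough, but week 10 is far beyond it, and a good early scan would give false reassurance.

Why the signal fades is unsettled. The cells may leave too little growth factor to sustain mineralization, or the cultured mineral may dissolve or be cleared. I need not resolve that, because BMP-2 works either way. It recruits and differentiates progenitors at a site that does not normally make bone.

These are my steps.

1. I will cast the cells in 65 µL gels and give them three days in growth medium containing 9 mM calcium chloride, 4.2 mM dipotassium phosphate, 100 µg/mL osteopontin and 25 mM HEPES. This buys early visibility, but it does not make the mineral last.
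2. I will switch to osteogenic medium until the gels have had four weeks of culture in total. One week in total is the other option.
3. At implantation, I will load each gel with a starting dose of 22.5 µg BMP-2 in 40 µL fibrin glue. This is the step that decides whether I have anything to hand over.
4. I will scan at week 1, when the implants should already be detectable, and at weeks 4, 8 and 10 with the same threshold. Mineralized volume should grow for about two months.
5. I will tell the group to expect bone with marrow, a human-mouse hybrid with a mouse-derived shell.

Twelve gels need 270 µg BMP-2 and 480 µL fibrin glue. I will order that today, with extra for pipetting losses, and dose every gel at surgery.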